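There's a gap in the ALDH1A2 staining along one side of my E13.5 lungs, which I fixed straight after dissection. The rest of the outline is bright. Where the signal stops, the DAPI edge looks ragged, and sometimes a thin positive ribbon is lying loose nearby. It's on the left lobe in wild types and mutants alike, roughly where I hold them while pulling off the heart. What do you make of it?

You've almost certainly peeled off the mesothelium with the forceps. At E13.5 it is a single, delicate layer, so the ragged edge is exposed mesenchyme and the positive ribbon is the missing sheet. A gap that sits where you grip, in both genotypes, gives no reason to suspect a phenotype, and the bright outline elsewhere shows that the staining is fine.

For the next litter, I'd do the following.

1. Hold the trachea or oesophagus and keep the forceps off the lobes. Cut the heart's connections with fine scissors, since pulling can tear the surface even where you aren't gripping.
2. Keep the lungs submerged in cold PBS and move them with a wide-bore pipette, rinsed in BSA or serum so they don't stick.
3. Fix two or three with the heart still attached, or within the opened chest, and dissect a couple your usual way for comparison. One to two hours in 4% PFA at 4°C suits isolated lungs, while a whole thorax is better left overnight. A continuous rim in the untouched lungs settles it.
4. If those have gaps too, look at processing and sectioning. Tears that move between neighbouring sections suggest the blade or lifting from the slide, so use a fresh blade, charged slides, thorough drying and gentler retrieval. Damage done before embedding stays in the same place through the series.

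Your existing samples are still usable. Score only intact stretches, comparing the same regions in both genotypes, ideally on the right lobes. Exclude damaged areas by the ragged DAPI edge, blind to genotype, so that you don't discard a real loss of ALDH1A2. Real loss would look like a smooth, intact surface with no signal, and WT1 on the next section would help show whether mesothelial cells remain.

Change your grip for any lungs you culture as well, because a stripped patch could affect local growth and later be mistaken for a treatment effect.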